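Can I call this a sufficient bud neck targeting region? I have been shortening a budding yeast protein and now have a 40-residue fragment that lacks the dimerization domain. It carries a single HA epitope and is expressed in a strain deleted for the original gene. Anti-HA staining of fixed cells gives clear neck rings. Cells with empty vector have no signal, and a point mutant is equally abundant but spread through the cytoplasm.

Yes, you can. Sufficiency becomes doubtful when a tag might supply the pairing that a truncation removed, as mCherry apparently can through weak self-association. Your fragment carries only a short epitope, and the antibodies arrive after fixation, so it reached the neck with no fluorescent protein to pair it. There is no reason to build monomeric and dimerizing GFP fusions.

Score the fraction of budded cells with rings in independent cultures, show your two controls, and report the region as sufficient for neck localization. Any claim about function needs its own assay.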